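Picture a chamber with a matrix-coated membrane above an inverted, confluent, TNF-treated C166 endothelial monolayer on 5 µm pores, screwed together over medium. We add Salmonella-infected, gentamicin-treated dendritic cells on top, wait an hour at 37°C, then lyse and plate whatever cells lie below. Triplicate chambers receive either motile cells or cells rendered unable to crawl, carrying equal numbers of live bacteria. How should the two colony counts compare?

Let's ask what a transmigration assay relies on. It was built for counting leukocytes, which are too large to fall through small pores and must squeeze through actively. Our dendritic cells, roughly 10 µm or more across, share that property. Even if assembly opened gaps in the C166 layer, a cell unable to crawl would still face the matrix and the 5 µm pores. Holes might ease passage for motile cells, but should deliver few immobile ones.

We are counting colonies, though, and free Salmonella are small enough to pass through those pores. Could they level the counts? They would have to arrive in numbers comparable to those carried by migrating cells. Gentamicin has killed nearly all the external bacteria, so new ones must escape from cells, cross the layers and be collected within an hour. That should give a modest background, which we can check by plating cell-free bottom medium and reduce by washing the collected cells before lysis.

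We should therefore see clearly more colonies from the motile cells, with the non-crawling cells near background. Since the bacterial inputs are equal, the difference reflects active carriage across the barrier, although it does not by itself prove that the monolayer stayed intact.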